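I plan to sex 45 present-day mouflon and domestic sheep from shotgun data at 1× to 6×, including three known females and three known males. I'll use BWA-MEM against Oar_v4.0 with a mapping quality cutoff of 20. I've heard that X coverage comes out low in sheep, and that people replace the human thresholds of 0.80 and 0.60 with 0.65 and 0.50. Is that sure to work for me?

It is the right starting choice and is likely to suit your data, but your six known animals get the final say.

The drop itself is real. Wild and domestic sheep processed as you describe form a female cluster around 0.75 and a male cluster slightly over 0.4, where chromosome counts would predict 1.0 and 0.5. The average female therefore misses the human threshold. Your animals, depths, aligner, reference and filter all fall within the conditions where this happens.

Here is how to confirm the thresholds.

1. Process all 45 identically, removing duplicates and applying your quality cutoff.
2. Work out mapped reads per base for X and for each of the 26 autosomes.
3. Divide the X density by the average autosomal density. This is Rx.
4. Form the 26 individual X-to-autosome ratios. Their standard deviation over the square root of 26 is the SE.
5. Plot Rx and mark the known animals. You want two clear clusters in a ratio of roughly two to one, with your three females in the top one and your three males in the bottom one. This is the step that matters most.
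6. If the clusters are lowered as expected, score XX when Rx − 1.96 × SE exceeds 0.65, and XY when Rx + 1.96 × SE is less than 0.50. Give no call otherwise.

You can find the cluster centres with k-means at k = 2, but look at the plot first, because it returns two groups even when only one exists. Should a known animal fall on the wrong side, check its identity and processing before moving a threshold to accommodate it.

If all six come back as their true sex, keep 0.65 and 0.50 and use them for the other 39.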